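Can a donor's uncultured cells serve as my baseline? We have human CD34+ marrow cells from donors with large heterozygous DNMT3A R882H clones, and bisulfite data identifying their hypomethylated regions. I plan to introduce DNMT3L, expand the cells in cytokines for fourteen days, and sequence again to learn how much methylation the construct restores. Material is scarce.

Save cells for a fourteen-day empty-vector arm. Mouse marrow heterozygous for the equivalent mutation, R878H, partly remethylates with empty vector alone, probably because cytokine culture keeps DNMT3A abundant and some activity survives the dominant-negative mutation. Dnmt3a-null marrow barely moves. Your before-and-after comparison could therefore credit DNMT3L with recovery that would have happened anyway.

Report (treated − C)/(W − C), where C is methylation in the cultured control and W is that in fresh normal cells, and budget for this smaller gap. The mouse evidence is limited, so pilot the control in human cells.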